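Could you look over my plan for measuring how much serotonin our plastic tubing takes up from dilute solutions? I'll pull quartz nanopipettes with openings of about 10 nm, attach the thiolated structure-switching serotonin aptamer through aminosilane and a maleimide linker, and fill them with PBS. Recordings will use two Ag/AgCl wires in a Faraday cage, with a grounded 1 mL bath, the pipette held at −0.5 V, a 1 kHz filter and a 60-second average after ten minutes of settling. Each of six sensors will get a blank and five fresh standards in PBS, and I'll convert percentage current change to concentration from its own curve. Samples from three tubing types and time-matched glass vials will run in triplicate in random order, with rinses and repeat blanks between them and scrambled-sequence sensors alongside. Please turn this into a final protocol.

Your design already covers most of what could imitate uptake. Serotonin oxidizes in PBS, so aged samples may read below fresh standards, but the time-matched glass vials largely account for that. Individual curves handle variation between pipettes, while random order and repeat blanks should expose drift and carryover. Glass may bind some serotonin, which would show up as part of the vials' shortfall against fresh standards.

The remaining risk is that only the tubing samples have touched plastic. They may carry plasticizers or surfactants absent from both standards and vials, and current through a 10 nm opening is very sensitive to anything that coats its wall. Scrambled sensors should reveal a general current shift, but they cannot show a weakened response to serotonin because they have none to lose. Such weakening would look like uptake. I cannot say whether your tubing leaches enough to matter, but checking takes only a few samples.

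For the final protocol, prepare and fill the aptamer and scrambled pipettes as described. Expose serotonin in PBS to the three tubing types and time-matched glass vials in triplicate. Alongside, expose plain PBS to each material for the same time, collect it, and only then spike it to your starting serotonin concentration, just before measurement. Those spikes can reveal a weakened response only if there is a clear one to begin with. Since a conical pore conducts differently in the two directions, which direction reports binding? First principles will not settle that. The experimental evidence, though thin so far, suggests that serotonin tends to leave the large negative-bias current almost unchanged while raising the smaller positive-bias current. Opposing changes in the layer's charge density and permeability may explain the flat branch.

Set the pipette to +0.5 V against the grounded bath, with your planned electrodes, cage, filtering, settling and averaging. Calibrate all six sensors there, saving a full voltage sweep for the blank and every standard to verify where the concentration trend lies. Run the samples in random order with rinses, repeat blanks and scrambled sensors. If tubing and glass spikes disagree, recalibrate in PBS exposed to that tubing. Report uptake as one minus the ratio of tubing to glass concentration, calculated within each sensor.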